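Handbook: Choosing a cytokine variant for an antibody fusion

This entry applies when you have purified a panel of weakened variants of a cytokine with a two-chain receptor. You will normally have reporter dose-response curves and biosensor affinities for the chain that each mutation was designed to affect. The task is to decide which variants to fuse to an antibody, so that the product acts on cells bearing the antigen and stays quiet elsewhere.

Weak reporter responses arise when a variant either fails to attach to the cell or attaches and then signals poorly. An antibody can replace lost attachment, but adds little to a variant that already sticks. Neither potency nor single-chain affinity separates these cases.

1. Titrate tagged, antibody-free variants and wild type, from about 10 pM to 1 µM, on cells carrying both chains. Read binding by flow cytometry, subtract receptor-negative background, and confirm on primary cells. This step matters most, because the unaffected chain may still capture the cytokine.
2. Advance variants that have largely lost cell binding yet signal at high doses, since anchoring needs some activity to restore.
3. Divide the EC50 of an irrelevant-antibody fusion by that of the targeted fusion, because fold attenuation does not predict this gain.
4. Confirm that antigen knockout or free blocking antibody removes the gain, which ties it to anchoring.

The supporting evidence is narrow and comes from IL-12, so always complete step 3 before committing to a variant.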